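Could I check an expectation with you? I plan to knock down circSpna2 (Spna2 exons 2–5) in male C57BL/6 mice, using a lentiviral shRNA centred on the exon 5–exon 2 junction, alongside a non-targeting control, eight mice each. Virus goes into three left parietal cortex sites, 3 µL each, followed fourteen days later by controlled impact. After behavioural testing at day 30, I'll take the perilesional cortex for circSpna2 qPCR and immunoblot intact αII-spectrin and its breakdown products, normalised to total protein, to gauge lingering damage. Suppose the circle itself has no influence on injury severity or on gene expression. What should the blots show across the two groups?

The main thing to consider is whether your shRNA also lowers linear Spna2 mRNA. That would matter here because the host gene encodes αII-spectrin, your damage marker. Less protein would weaken both the intact band and its fragments, which could look like protection.

However, a guide centred on the exon 5–exon 2 junction finds only about ten contiguous matching bases at either site in the linear transcript, where exon 5 runs into exon 6 and exon 2 follows exon 1. Efficient Argonaute cleavage needs pairing through the centre and well beyond it. Substantial knockdown would therefore require the neighbouring exon to resemble the missing half of the target, and nothing you describe suggests that. Seed pairing alone is possible, but it usually represses weakly within coding sequence. Any small effect would be further diluted by untransduced cells in your sample.

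Three 3 µL injections could also cause some damage and spectrin cleavage of their own. Both groups receive them, though, so at matched titres this should contribute equally, and it will probably be small beside the impact.

You should expect essentially the same blots in both groups, with comparable intact αII-spectrin near 240–280 kDa and comparable breakdown products at 150/145 and 120 kDa, despite lower circSpna2 in the knockdown mice. The fragments may be faint by day 30, well after their acute peak. A linear Spna2 qPCR outside exons 2–5 on the same RNA would confirm specificity cheaply.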